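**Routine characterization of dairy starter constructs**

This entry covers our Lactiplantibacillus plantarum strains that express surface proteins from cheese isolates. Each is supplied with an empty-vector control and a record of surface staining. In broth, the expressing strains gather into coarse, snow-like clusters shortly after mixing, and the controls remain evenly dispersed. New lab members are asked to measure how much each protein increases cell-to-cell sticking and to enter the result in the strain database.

Aggregation data arise when cells collide, stick and sink as clusters, leaving the upper liquid clearer. This readout can miss proteins that hold cells only after they have been packed together. For strains that stay dispersed and settle like their controls, we would therefore centrifuge the cells and follow the intact pellet's breakup during gentle rolling. These constructs cluster unaided, so use the standard settling assay.

1. **Grow each strain and its control to late exponential phase in the same medium.** Growth stage and medium can alter the cell surface independently of the protein.
2. **Mix thoroughly and adjust to OD600 0.5.** Cell density affects how often cells meet. Read promptly, and repeat any erratic readings, since clusters make sampling uneven.
3. **Transfer 5 mL to identical tubes.** Equal liquid heights give the clusters the same distance to fall.
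4. **Mix once more and immediately take the starting reading.** Any delay lets clusters sink and makes later clearing look smaller.
5. **Leave the tubes upright at room temperature for four hours.** Choose a bench away from shakers, because disturbance can lift settled material.
6. **Read 100 µL from just below the surface every 30 minutes.** Keep the depth constant, since turbidity varies down the tube. Add earlier readings if most clearing happens before the first sample.
7. **Calculate percent aggregation as 100 × (starting OD − current OD)/starting OD.** This allows for small differences in initial density. Plot the control too, because unclustered cells also sink slowly.
8. **Repeat on at least three days with fresh cultures.** Repeated samples from one tube do not capture variation between cultures. Compare strains at a time chosen beforehand, using one-way ANOVA with Tukey's test.

Enter each difference from the control, with its confidence interval, as aggregation of suspended cells under these conditions. That completes the measurement for these strains.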